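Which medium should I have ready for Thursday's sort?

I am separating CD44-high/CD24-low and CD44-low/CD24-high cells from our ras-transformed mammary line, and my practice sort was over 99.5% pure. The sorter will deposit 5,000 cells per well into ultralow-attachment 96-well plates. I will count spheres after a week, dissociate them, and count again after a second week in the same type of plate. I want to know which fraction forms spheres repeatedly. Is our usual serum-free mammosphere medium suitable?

Best answer: Fill the wells with your usual mammosphere medium and treat both fractions identically. That medium causes trouble when sorted cells are expanded attached to plastic, where stem-like cells produce CD24-high epithelial progeny and non-stem cells die. Such expansion calls for supplemented medium with 10% serum. Your cells go straight into ultralow-attachment wells, so there is no attached phase, and failure to grow in suspension is part of your readout. Labs report mixed behaviour for these fractions, so check that your result repeats with an independent sort.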